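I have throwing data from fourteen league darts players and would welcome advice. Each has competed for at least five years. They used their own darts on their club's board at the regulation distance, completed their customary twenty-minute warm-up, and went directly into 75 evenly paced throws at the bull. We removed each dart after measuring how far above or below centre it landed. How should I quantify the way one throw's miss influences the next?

You can fit the ordinary regression to all 75 throws. That approach goes wrong when people begin a session still learning an unfamiliar mapping, because their large, one-sided early misses take over the fit and depress the rate. Your players were warmed up and using equipment and a distance they have known for years, so there is no acquisition phase to cut away.

For each player, keep the vertical errors signed and in order, and give them a quick plot to catch measurement mistakes. Form the 74 consecutive pairs and fit e[t+1] − e[t] = b0 + b1·e[t], using bisquare robust regression so that a stray dart has little influence. Report −b1 with its confidence interval, and state that every throw was used.

Then shuffle that player's errors many times and refit. Purely independent scatter produces a rate near one, so the shuffled values are your reference. Read the result as an index of throw-to-throw adjustment, and avoid calling it the percentage of a miss that was corrected.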